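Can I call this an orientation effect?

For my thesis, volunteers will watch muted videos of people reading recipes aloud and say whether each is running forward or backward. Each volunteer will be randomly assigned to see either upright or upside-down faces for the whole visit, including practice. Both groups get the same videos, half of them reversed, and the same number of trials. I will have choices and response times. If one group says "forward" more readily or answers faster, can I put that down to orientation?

Best answer: In this task, orientation differences in bias and speed appear when a person sees upright and inverted faces shuffled together, but aren't evident when each orientation has its own block. Shuffling hasn't been established as the cause, but a shuffled experiment needs a blocked control before those differences are credited to face processing.

Your volunteers each see only one orientation, so nobody experiences a mixture. Random assignment and equal trial counts also take care of systematic differences in people and practice. The ordinary group comparison is right.

For each volunteer, let H be the proportion of forward videos called "forward" and F the proportion of reversed videos called "forward". With z as the inverse cumulative normal, calculate sensitivity, d′ = z(H) − z(F), and criterion, c = −[z(H) + z(F)]/2. Compare d′, c and mean log response time between groups. Test each group's c against zero too, since a negative value identifies a preference for "forward".

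Run it as planned, and report any reliable group difference as an effect of orientation.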